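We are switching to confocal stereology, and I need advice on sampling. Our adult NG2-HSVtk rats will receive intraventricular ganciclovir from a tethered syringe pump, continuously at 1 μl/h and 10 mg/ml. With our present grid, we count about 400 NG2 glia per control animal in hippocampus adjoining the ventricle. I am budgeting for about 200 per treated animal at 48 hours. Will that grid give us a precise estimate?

Budget for fewer than four cells per treated animal, and possibly none. Ganciclovir kills mainly dividing cells, and few NG2 glia divide at rest. However, losing neighbors sends the others into division. With drug always present, this apparently consumes nearly the whole population in two days. I would proceed as follows.

1. Confirm the exposure. Concentration times flow times 24 gives 10 × 1 × 24 = 240 μg per day, which is a high dose. Keep the line running without interruption.

2. Scale your control count. About 15% should remain at 24 hours and under 1% at 48 hours, giving around 60 cells and then fewer than four.

3. Add collections within the first day if you want to see the decline. Allow for large differences between animals at that stage.

4. At 48 hours, search the region exhaustively in your sampled sections. A sparse grid cannot estimate so few survivors precisely. Report an upper confidence limit when you find none.

5. Require both NG2 and Olig2 for each counted cell, because debris and pericytes also carry NG2. Tally each side separately, as the infused side loses more.

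6. Count Olig2-positive cells lacking NG2. An increase would suggest that cells have merely lost the marker.

7. Administer BrdU during infusion and inspect the early tissue. Increased labeling of NG2 glia supports recruitment, although it cannot prove that every dying cell divided.

8. Assess specificity with drug-treated wild types, pericyte coverage and blood-brain barrier leakage. Measure cytokines and neuronal survival as well, since most hippocampal neurons may be lost by your endpoint.

These expectations rest on limited evidence from one line, and experience elsewhere is mixed. Run a pilot before fixing the grid, and do not extend the forecast to distant regions or to times after the pump stops.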